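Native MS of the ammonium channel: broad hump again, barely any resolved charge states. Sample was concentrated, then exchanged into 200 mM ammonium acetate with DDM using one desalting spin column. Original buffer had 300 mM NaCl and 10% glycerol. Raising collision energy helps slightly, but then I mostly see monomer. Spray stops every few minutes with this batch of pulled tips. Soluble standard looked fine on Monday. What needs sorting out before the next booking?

Sort out the sample cleanup first. One spin column probably leaves too much salt and glycerol, and concentrating may have built up DDM micelles that pass through it with the protein. The energy needed to strip all this off then breaks up the channel.

Concentrate with a 100 kDa filter, then run SEC in 200 mM ammonium acetate with about 0.017% DDM (twice the CMC). Use the peak fraction directly, aiming for 2 to 10 µM complex, and check that it elutes as the intact oligomer. If material is scarce, use two successive spin columns.

Prepare a second aliquot exchanged into 0.5% C8E4, which comes off at much lower energy and works well for AmtB. Check that yours stays soluble overnight, with 0.05% LDAO as a fallback.

The stoppages could come from the tips or the sample. Pull a fresh batch, inspect the openings, and spin the sample for ten minutes at top speed before loading. Spray the soluble standard from both batches. If only the old tips stall, discard them, and if only the channel stalls, suspect aggregates or residual glycerol.

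On the day, start with the standard, then raise the collision energy in 10 to 20 V steps, stopping where the charge states resolve before monomer dominates.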